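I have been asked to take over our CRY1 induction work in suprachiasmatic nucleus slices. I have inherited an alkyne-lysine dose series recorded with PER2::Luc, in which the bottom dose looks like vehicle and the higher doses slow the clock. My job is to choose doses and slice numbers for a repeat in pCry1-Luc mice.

Before I copy those effect sizes, I should ask what each reporter does to the clock. One attaches luciferase to PER2, which binds the very protein I am inducing. The other follows transcription and leaves PER2 alone. The fusion line tends to respond less, so my best guess itself has to move upward. Wider error bars would not be enough.

I will pencil in an extra 0.7–1 h across 1–10 mM. That means up to twice the lengthening at the top, and a real effect at the bottom dose I was tempted to drop. It stays.

How many slices will that take? For two comparisons with vehicle at 80% power, I need about 19 × (SD/effect)² + 1 per group. Discounting the low-dose effect to 0.6 h and assuming an SD of 0.5 h gives 15. I will add a quarter more at 10 mM, where damping may leave some periods unmeasurable.

This adjustment rests on little evidence, and the fusion may not be the cause. I will first try both lines with one virus batch.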